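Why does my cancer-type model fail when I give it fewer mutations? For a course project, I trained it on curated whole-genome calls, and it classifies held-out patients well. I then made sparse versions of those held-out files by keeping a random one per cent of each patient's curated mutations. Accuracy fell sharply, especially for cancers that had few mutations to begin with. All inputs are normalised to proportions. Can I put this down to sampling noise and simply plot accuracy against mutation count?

Yes, that reading is sound, and the plot is the right next step.

A sharp fall deserves a different investigation when a model trained on curated data is given unfiltered calls from another pipeline. There, one false substitution recurring in a particular context can cause most of the loss, and it pays to remove that candidate alone and rescore. Your sparse files, however, are random subsets of curated calls that the model already handles well. Thinning adds no false calls and favours no substitution class, so it cannot have introduced such an artefact.

With few mutations, the spectrum is estimated imprecisely and most genomic bins are empty. Tumours that began with low counts reach that state first.

Keep the model fixed and thin the same patients to several levels. Draw repeated subsets at each level, then plot mean accuracy against mutations retained, overall and by cancer type. Obtain intervals by resampling patients. If you need the model to handle sparse inputs, try training on similarly thinned files and evaluate it on the same held-out patients.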